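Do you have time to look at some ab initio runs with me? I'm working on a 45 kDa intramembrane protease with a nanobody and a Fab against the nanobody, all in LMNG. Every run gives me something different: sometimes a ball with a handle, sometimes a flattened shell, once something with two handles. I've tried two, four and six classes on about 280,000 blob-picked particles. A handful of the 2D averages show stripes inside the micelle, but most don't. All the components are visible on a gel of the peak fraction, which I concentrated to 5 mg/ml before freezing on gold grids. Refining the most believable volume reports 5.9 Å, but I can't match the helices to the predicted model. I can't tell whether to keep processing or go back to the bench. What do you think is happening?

My best bet is that the good particles are swamped by empty micelles and junk, so ab initio is fitting micelle shapes. Those stripes are probably helices, which justifies another week of processing. I wouldn't trust the 5.9 Å, since helices should be distinct rods by then, though do try fitting the mirrored map.

Re-extract at about 1.5 Å per pixel in a 250 to 300 Å box. In cryoSPARC, run 2D with 150 to 200 classes, 40 iterations and a batch size of 400 per class. Train Topaz on classes with stripes or a clear Fab, keeping every view you can, and repick. Then run three-class ab initio from 9 Å to 5 or 6 Å, with minibatches of 300 rising to 1,000, because the default 12 Å limit barely sees helices. Clean the full stack by repeated heterogeneous refinement against the best volume and three junk decoys, then use non-uniform refinement from about 8 Å. You're there when independent ab initio runs give the same helix arrangement.

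The next possibility is a flexible handle, which shows up as a sharp Fab beside a smeared micelle. Try local refinement on the protease, nanobody and Fab variable domains. If the hinge is at the protease, you'll probably need another nanobody.

The complex could also be dissociating on freezing, which a gel can't reveal. Look for free Fabs and mostly bare micelles in 2D. If you see them, reassemble at about 1:1.5:2 protease to nanobody to Fab, repeat SEC and try mild crosslinking. Only believe the two-handled volume if two Fabs appear in 2D, in which case process those as possible dimers.

If cleaning gives nothing reproducible, go back to the bench. LMNG micelles concentrate along with the protein, so run SEC in about 0.001% LMNG and concentrate as little as possible with a 100 kDa cutoff. Small nanodiscs would be my fallback.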